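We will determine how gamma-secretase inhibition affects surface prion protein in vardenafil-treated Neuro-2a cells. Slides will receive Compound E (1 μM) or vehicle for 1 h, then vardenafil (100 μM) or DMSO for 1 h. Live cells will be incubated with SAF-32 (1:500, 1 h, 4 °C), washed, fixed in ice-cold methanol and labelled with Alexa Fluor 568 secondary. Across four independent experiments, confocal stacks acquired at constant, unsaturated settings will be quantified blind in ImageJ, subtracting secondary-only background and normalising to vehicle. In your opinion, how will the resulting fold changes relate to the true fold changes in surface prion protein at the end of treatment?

Consider a prion protein molecule on the membrane as treatment ends. It has been cycling through endosomes on a timescale of minutes, and now faces an hour in antibody without the drugs. At 37 °C, that would be ample time for the surface pool to recover. At 4 °C, endocytosis and delivery largely stop, so with prompt chilling and cold washes it stays on the side of the membrane where treatment left it.

SAF-32 then binds while the membrane is intact, and free antibody is washed away. Methanol subsequently removes lipids and opens the cell, but it also precipitates the protein with its bound antibody. The secondary can enter, yet the internal prion protein carries no primary for it to find. To distort a fold change, antibody access or fixation losses would have to differ substantially between treatments. Shared losses cancel on normalisation, and your constant, unsaturated settings and background subtraction preserve proportionality.

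The molecule could also have been cleaved during treatment. SAF-32 recognises the amino-terminal octarepeats, so it misses the membrane-bound C1 fragment left by alpha-cleavage. This would matter if you wanted to count C1 too and the drugs markedly changed its share, but gamma-secretase does not make that cut, and nothing here suggests such a shift.

I expect your fold changes to track the true end-of-treatment changes in both direction and approximate size, with no major systematic bias. Use integrated signal per cell across the stack, and describe it as surface prion protein bearing the SAF-32 epitope.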